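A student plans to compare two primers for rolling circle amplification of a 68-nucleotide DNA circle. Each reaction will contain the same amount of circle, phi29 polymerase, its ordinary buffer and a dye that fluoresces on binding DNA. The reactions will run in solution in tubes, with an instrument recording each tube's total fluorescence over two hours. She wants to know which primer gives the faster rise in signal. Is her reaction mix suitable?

**1. When can ordinary buffer make a rolling circle measurement misleading?**

It can do so when products are grown on a flat streptavidin-coated slide and counted individually. They can spread into faint shapes with several peaks, so that some are missed and others are split. Including 15% PEG 4000 during amplification can then give about one round spot per captured circle, which is checked against a no-PEG well and an independent measure of capture.

**2. Which detail decides whether that matters for this student?**

Her products form in solution, and she reads the fluorescence of the whole tube. There is no slide for them to spread over, and no step at which a spot is taken to represent a molecule. Spot shape cannot enter her result.

**3. What should she run?**

Ordinary buffer suits a bulk readout. The evidence on PEG in solution is only preliminary, but it suggests no gain in product number or shape. She should keep her mix, run replicate tubes and a no-circle blank for each primer, and compare the rates at which fluorescence rises.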